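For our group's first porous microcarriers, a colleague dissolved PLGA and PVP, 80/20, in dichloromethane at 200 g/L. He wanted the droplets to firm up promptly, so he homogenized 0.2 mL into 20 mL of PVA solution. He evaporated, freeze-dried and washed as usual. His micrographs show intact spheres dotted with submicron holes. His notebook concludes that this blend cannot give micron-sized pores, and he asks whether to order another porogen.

That conclusion is premature, because he used only 1% oil relative to water. Remaining below dichloromethane saturation, about 1–1.5% v/v, undershoots the narrow region where this blend forms micron-scale pores, near 2–2.5%. He should repeat the preparation with 0.4 mL in the same bath. Much more would backfire, as pores fade from 3% onward. Since those limits are only lightly supported and may vary with his setup, he should also run 0.3, 0.5 and 0.6 mL and compare them by SEM before ordering anything.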